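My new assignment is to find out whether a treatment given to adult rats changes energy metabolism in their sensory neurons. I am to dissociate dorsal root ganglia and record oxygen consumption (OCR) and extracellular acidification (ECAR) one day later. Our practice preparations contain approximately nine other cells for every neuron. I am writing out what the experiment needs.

The usual move is to purify the neurons, but that adds handling, can lose the largest ones, and may solve nothing. Assuming that abundant, glycolytic glia must supply much of the ECAR can badly overstate their share. They can contribute minimally to both rates, probably because the neurons dwarf them. The evidence is narrow, so I will check our own wells.

1. I will clear myelin and debris by spinning through 15% bovine serum albumin, resuspend in medium with 10% serum and cytosine arabinoside, and seed uncoated assay plastic. Coatings might anchor the neurons.

2. The essential control is to wash sister wells repeatedly with medium shortly after seeding. Neurons mostly lift off, while other cells cling. I will pilot the timing and wash number by staining.

3. After overnight culture, both sets will run together with the same injections.

4. I will fix them, stain for NeuN and with DAPI, and count the measured area. A quiet washed well means something only if plenty of non-neuronal cells remain.

5. From background-corrected rates per well, I will calculate the non-neuronal share as (washed rate / mixed rate) × (mixed non-neuronal count / washed non-neuronal count). OCR and ECAR each need baseline and stimulated values. Stray neurons will bias these upward.

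6. If the share cannot plausibly explain the treatment effect, ideally checked in treated rats too, I will keep the mixture. Otherwise, I will enrich or label the results as mixed-culture rates.

Each treated rat will be prepared, assayed and analyzed with a control on the same plate. I will normalize to total nuclei and compare neuronal proportions at every timepoint, since slipping from 10% to 8% could alone cut the rate by a fifth.

Washing may remove attached satellite glia, and glia may act differently alone. Longer culture, other ages or species, or glial activation would require revalidation. None of this makes bulk RNA, protein or ATP neuronal.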